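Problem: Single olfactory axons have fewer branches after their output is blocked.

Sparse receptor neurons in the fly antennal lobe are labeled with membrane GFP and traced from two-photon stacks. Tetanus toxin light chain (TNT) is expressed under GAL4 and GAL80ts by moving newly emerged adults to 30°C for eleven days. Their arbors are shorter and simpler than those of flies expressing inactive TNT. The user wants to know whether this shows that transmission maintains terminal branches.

Possible cause: TNT can injure axons even when expression begins in adulthood. Young flies are more vulnerable, and warmer induction makes more toxin, so this schedule favors injury. Damaged branches can drop out of a tracing just as retracted ones do. Inactive TNT cannot settle the matter, since it produces neither the block nor the damage.

Remedy: Repeat the experiment in older flies with the smallest toxin dose that stops transmission. Steps 2 and 3 matter most.

1. Code the existing stacks and score them for beading, fragments and missing axons. Do not interpret branch counts from a condition that shows these signs.
2. Rear a fresh cohort at 17°C, and leave the adults there for about eight days. The wait makes them less susceptible, even though development is already over.
3. Induce at 27.5°C for about four days, and image around day 12. Fit any odor treatment inside this window. Validate any longer induction separately.
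4. Put inactive-TNT flies through identical shifts.
5. Score axon health blind again before tracing. If injury persists, increase the starting age, lower the temperature or shorten the shift. Pilot a few combinations for each new driver or toxin insertion.
6. Verify that output is blocked, for example by imaging projection neuron odor responses in flies expressing TNT throughout that receptor class. Adopt the mildest condition that passes.
7. Compare raw lengths and branch counts to test silencing alone. For an odor effect, divide each value by the median of air-exposed flies of its own genotype.

Limits: The suggested age and temperature rest on practical experience with one receptor neuron class. They reduce injury by an unknown amount and may not eliminate it, so rely on your own checks in steps 5 and 6. This schedule cannot test remodeling restricted to the first days of adult life.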